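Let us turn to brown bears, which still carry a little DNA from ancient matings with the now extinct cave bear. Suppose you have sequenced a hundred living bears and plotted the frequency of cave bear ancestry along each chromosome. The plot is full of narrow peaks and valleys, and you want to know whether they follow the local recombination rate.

Such plots come from averaging tracts that software detects, and it misses short ones, especially where recombination is high. That can make the correlation negative, depending on the program and posterior cutoff, however many bears you add. So rebuild the map with several programs and cutoffs, split each by scale with Haar wavelets, and correlate their coefficients. For old, scarce ancestry, expect poor agreement at tens to hundreds of kilobases and good agreement only beyond several megabases. That boundary is uncertain, so measure yours, and interpret correlations with recombination only above it.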